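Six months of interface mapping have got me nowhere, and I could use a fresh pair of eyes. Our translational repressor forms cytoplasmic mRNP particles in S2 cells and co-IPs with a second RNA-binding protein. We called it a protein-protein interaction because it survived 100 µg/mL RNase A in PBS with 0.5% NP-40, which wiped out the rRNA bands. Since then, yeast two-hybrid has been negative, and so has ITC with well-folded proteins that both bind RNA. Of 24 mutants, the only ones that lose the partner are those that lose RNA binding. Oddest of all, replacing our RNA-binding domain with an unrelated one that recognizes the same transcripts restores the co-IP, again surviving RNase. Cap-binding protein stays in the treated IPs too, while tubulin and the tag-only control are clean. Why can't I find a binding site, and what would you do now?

There probably isn't a binding site. Your proteins are most likely bridged by RNA that survives the digest. The domain swap is the strongest evidence, since reaching the same transcripts is enough to recover the partner, and the retained cap-binding protein suggests you are pulling down whole mRNPs. Losing rRNA bands doesn't show that these mRNAs were destroyed.

My first bet is that particle packing shields the RNA. Some mRNPs resist even 100 µg/mL RNase A at the salt concentration of PBS but become sensitive in high salt, probably because they loosen. Alternatively, the bridge is A-rich or structured, which RNase A cuts poorly in PBS. Less likely, RNA binding enables a weak protein contact, or digestion aggregates the particles.

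I'd stop making mutants and do this:

1. Incubate lysate at 150, 450 and 600 mM NaCl, each with and without 100 µg/mL RNase A, then IP. Keep the salt present during digestion. Try 30 minutes at 25°C and adjust by how much RNA survives, since salt also affects the enzyme.

2. Extract RNA from mock-treated, RNase-treated and tag-only beads, adding a spike-in. Run RT-qPCR with random priming and short amplicons along two or three targets. Surviving RNA would undermine the original control, though a negative could miss short fragments.

3. In parallel, digest washed IPs for 30 minutes at 25°C with RNase A, RNase I (about 1 U/µL, Ambion units), Benzonase (250 U/mL, 2 mM MgCl2) or micrococcal nuclease (about 20 gel units/µL, 5 mM CaCl2). Use Tris with 100 mM NaCl, since phosphate inhibits Benzonase and precipitates calcium, and include a micrococcal nuclease control with EGTA replacing calcium.

4. Blot beads and supernatants for bait, partner and cap-binding protein, comparing partner/bait ratios with and without nuclease at each salt concentration. If the last two proteins are released as the RNA disappears, the association is RNA dependent. Release that needs both RNase and high salt points to a shielded bridge. Loss with salt alone says nothing about RNA, so try an intermediate concentration.

5. If the partner stays without detectable RNA, mix your purified proteins with one RNA carrying both sites, varying the spacing, or with the sites on separate oligos. Simple bridging needs both sites on one molecule, whereas cooperative binding would justify looking for an RNA-induced contact.

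If bridging holds up, your 24 mutants and domain swap already make much of the case that transcript recognition determines who joins these particles.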